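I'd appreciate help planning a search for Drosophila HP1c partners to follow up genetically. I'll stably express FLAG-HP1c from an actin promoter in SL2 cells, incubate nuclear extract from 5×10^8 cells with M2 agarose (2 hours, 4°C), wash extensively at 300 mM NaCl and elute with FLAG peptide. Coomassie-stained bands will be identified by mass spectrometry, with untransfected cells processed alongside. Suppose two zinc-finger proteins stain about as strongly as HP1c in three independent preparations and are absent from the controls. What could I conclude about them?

The bait begins as tagged HP1c, probably made in excess of the native protein. That excess could drive weak associations that do not occur in the fly. To explain this result, however, it would have to recruit the same two endogenous proteins in Coomassie quantities and hold them through extensive washing at 300 mM NaCl. Surplus bait more usually remains free or collects chaperones and assorted faint bands, so an expression artefact is unlikely to account for two dominant partners.

During extraction, some HP1c stays in the chromatin pellet, while the soluble fraction could carry DNA or RNA that bridges it to zinc-finger proteins. Substantial bridging should also bring histones or many RNA-binding proteins, and the salt washes weaken it. It is an unlikely source of two selective, strong bands, and a nuclease-treated preparation would settle the matter if such companions appeared. Binding and washing then discard transient partners, and peptide elution leaves most resin-bound contaminants behind. Proteins that bind M2 itself could elute, but they would also appear in the untransfected control.

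On the gel, stain intensity roughly follows mass. HP1c is small, at under 30 kDa, so an equally stained 150 kDa protein would be present at roughly one fifth of its molar amount. That is still substantial recovery, particularly with excess free bait, but it does not indicate a one-to-one ratio.

The two proteins can reasonably be called specific, stable and major partners of soluble HP1c in SL2 cells, and both merit genetic follow-up. The purification does not establish whether each binds directly or whether all three form one complex. Reciprocal immunoprecipitation of the endogenous proteins would test the association in flies, while mutants or RNAi could reveal shared phenotypes and whether HP1c needs either protein to reach its chromosomal sites.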